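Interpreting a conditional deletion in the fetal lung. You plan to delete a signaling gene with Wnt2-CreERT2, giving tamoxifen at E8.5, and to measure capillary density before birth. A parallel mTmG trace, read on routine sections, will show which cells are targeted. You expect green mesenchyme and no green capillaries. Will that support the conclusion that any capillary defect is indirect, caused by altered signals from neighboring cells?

The argument rests on an absence of mTmG label, with a driver and pulse for which mTmG is known to underlabel. R26R-EYFP typically marks over ten times more lung cells here, and it reveals capillary endothelium within the lineage. Sections from mTmG embryos can miss those cells. The plan therefore cannot establish that the endothelium escapes targeting.

The probable cause of the gap is that mTmG recombines less easily. Bear in mind also that your floxed gene is a separate allele, so an unlabeled cell need not have an intact copy.

Work through the following steps.

1. Describe endothelial labeling as "not detected" if the sections are blank, and hold back the claim of an indirect effect.
2. Search the tissue you already have. Stain 150 μm slices for endomucin and image them by confocal microscopy, which reveals labeled distal endothelium with either reporter. Finding it ends the case for exclusion.
3. If you find none and still wish to exclude it, cross the driver to EYFP/mTmG mice, producing littermates with one reporter apiece. Give tamoxifen to two or three litters and withhold it from one.
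4. Quantify all labeled cells on a flow cytometer with separate GFP and YFP filters. Quantify labeled endothelium using matched staining, regions and imaging depth.
5. Read the two measurements together. Close agreement means that reporter choice is of little consequence. The same fates at lower numbers mean that one reporter underlabels. Endothelium seen with a single reporter is being missed by the other, provided the uninduced litter is negative. Absence in both adds weight to exclusion but does not prove it.

For the deletion study, switch the parallel trace to EYFP and treat capillary endothelium as potentially targeted. Assay deletion of your gene in sorted endothelial cells before assigning the defect to their neighbors.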